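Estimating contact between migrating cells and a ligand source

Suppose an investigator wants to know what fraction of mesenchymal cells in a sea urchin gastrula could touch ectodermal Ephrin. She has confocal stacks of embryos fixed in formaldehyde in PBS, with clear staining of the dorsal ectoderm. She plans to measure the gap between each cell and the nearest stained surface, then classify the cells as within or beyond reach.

The classification requires newly fixed embryos. Most Ephrin signal lies on cytonemes, actin-containing threads that extend up to 15 µm from the basal ectoderm. Ordinary formaldehyde and cold methanol lose these threads while leaving convincing tissue staining. A cell apparently 10 µm from any ligand may therefore have been touching it.

Remove the seawater from live embryos and fix them for 20 minutes in the cytoskeleton-stabilizing buffer PEM with formaldehyde. A conventional formulation is 100 mM PIPES, 5 mM EGTA, 2 mM MgCl₂ and 4% formaldehyde at pH 6.8, using at least 20 volumes at room temperature. These amounts are starting values, so confirm with phalloidin that spare embryos retain long basal projections.

Wash gently, block and stain, then image the ectoderm in profile with at least 15 µm of blastocoel. Measure each gap to the nearest Ephrin-positive structure, including threads that also contain actin. Ventral ectoderm, whose cytonemes lack Ephrin, provides a negative control. The resulting fraction describes possible contact and does not demonstrate signaling.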